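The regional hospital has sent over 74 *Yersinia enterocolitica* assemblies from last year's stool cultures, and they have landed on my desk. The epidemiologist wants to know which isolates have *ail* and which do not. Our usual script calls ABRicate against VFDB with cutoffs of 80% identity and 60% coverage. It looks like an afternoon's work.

The harder half of her question is which isolates do not. Could our script find the gene if it were there? At those cutoffs it can miss all *Y. enterocolitica* carriers while reporting other virulence genes normally, and even finding *ail* in *Y. pseudotuberculosis*.

My first run will therefore be a verified biotype 2/3 carrier, with nothing changed. Without a hit there, I can only tell her that carriage is undetermined. I will check where our reference came from too. Divergence between species is plausible but unconfirmed, and I cannot assume every VFDB release is affected.

For the actual answer, I will annotate with Bakta, extract candidates and align them to a *Y. enterocolitica* copy. My thresholds must separate known carriers from non-carriers and reject OmpX. Sequence types give a cross-check, and *ystA* or virulence plasmid genes without *ail* would suggest a miss.

She will get confirmed calls, methods, database version, thresholds and control results, with a reminder that lacking *ail* does not make an isolate harmless.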